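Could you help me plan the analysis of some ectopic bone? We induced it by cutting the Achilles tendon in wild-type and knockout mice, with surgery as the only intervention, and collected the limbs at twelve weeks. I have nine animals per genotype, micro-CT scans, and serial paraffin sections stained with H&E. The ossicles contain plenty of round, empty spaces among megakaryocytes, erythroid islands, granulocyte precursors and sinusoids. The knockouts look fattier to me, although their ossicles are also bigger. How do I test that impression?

A quick total of the empty spaces would confuse larger ossicles with fattier marrow, so you need to express fat relative to cavity size.

Reading the spaces as adipocytes is reasonable. That reading becomes unsafe in ossicles grown from cells in Matrigel, where lingering gel can imitate fat and calls for perilipin and a frozen-section lipid stain. Yours arose from surgery alone, with no material implanted. You also describe organized blood formation, which distinguishes the cavities from wound inflammation. Go ahead with the slides you have.

1. Have a colleague conceal the genotypes, and choose fat area fraction as the primary outcome before measuring.
2. Locate each ossicle on micro-CT and record its volume and position. Use the scans to keep native calcaneal marrow out of your measurements.
3. From a random start, take about five evenly spaced sections through each ossicle. Image them at the same magnification and illumination.
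4. Draw around the marrow cavities, including their fat but omitting trabeculae, cartilage and damaged areas.
5. Segment the smooth, thin-walled empty profiles. Separate touching cells and remove vascular channels and cutting artifacts. Check any automated settings against a few hand-traced fields, then keep them fixed.
6. For each mouse, divide summed adipocyte area by summed cavity area. Also record adipocytes per square millimeter and mean profile area, which help show whether a difference reflects more cells or larger ones.
7. Plot the nine values per genotype and report the difference with its confidence interval. Welch's t-test is suitable unless the values are strongly skewed. Sections from one animal are not independent replicates.
8. Plot fat fraction against ossicle volume to see whether size might account for any genotype difference.

If the fraction is higher in the knockouts, you can report greater marrow adiposity in their heterotopic bone.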